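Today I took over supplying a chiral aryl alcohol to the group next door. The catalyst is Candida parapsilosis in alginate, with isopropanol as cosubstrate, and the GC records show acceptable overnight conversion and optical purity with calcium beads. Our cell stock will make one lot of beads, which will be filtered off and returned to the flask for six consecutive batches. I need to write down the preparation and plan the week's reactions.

The same beads have to last six batches, and that decides the gelling salt. If I were pushing a stubborn ketone through a single run, I would try zinc, because calcium can sacrifice conversion there. But zinc's lead lasts only for the first few cycles, after which it loses activity much more severely. My conversion is already acceptable, and what I need is durability. I'll stay with calcium.

Tomorrow I'll warm 0.8 g sodium alginate in 40 mL water to 50 °C until it dissolves. After cooling, it gets 4 g lyophilized yeast in 20 mL water and an hour of stirring. I'll drop that into chilled 2% w/v calcium chloride, leave the 1.5–2 mm beads for 12 hours, and give them three rinses in 50 mM Tris at pH 7.5.

Calcium beads tire too, so I should allow for losing over half the activity by the last batch. That estimate rests on little evidence. I'll follow every cycle by GC, check optical purity, and leave room for longer reactions late in the week.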